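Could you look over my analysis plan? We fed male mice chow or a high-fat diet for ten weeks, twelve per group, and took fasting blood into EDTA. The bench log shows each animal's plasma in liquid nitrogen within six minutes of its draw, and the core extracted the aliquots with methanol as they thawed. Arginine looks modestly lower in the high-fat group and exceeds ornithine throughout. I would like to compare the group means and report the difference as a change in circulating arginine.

Go ahead with that comparison. Arginine becomes unreliable when mouse blood waits before separation. About two hours, even on ice, can remove most of it and raise ornithine, probably through arginase activity. Your log shows that the plasma was separated and frozen within minutes, so that wait never happened.

Plot the individual values, then report the difference in mean arginine with its confidence interval. Welch's t-test is suitable if the animals are independent, but account for cage if they were housed together. You can describe these as circulating concentrations.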